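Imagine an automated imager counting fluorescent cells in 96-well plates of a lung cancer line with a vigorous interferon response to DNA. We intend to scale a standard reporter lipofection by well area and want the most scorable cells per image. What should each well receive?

Scorable cells equal living cells multiplied by the fraction bright enough to detect. Scaling by area roughly preserves DNA per cell, so it also preserves any excess. In PC-3 cells with Lipofectamine LTX and EF1α-GFP, tenfold less plasmid at unchanged lipid substantially increases the positive fraction. That our line behaves similarly is an assumption to check. We therefore fix lipid at the full area-scaled volume and compare full, quarter and tenth DNA doses without carrier. We measure positivity, brightness and viable count, and keep the dose yielding the most scorable cells.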